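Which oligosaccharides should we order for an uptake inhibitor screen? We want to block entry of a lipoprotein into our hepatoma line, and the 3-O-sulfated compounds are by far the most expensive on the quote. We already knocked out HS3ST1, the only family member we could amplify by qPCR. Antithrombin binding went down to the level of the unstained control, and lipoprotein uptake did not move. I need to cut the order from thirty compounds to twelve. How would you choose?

Most people would start by crossing off every 3-O-sulfated compound, but your data do not justify that. They show only that uptake can do without HS3ST1-dependent, antithrombin-binding sites. Antithrombin ignores other 3-O-sulfated motifs, and negative qPCR does not exclude them. Most of the original amount could still be there, although the evidence on how often this happens is thin.

Before ordering, treat the cells with heparinase to confirm that uptake needs heparan sulfate at all. If it does, send parental and knockout cells for LC-MS/MS. Ask for digestion with heparin lyases I and II, carbon-13-labeled standards for several 3-O-sulfated motifs, and quantification of tetrasaccharides as well as disaccharides, because a routine disaccharide run misses many of these sites. Each amount is the native peak area divided by the standard's area, times the amount of standard. Any motif that survives the knockout remains a candidate.

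Even without that analysis, reserve several of your twelve slots for pairs differing only by one 3-O-sulfate. Stronger competition by the sulfated partner shows a preference for that motif, though extra charge alone might explain it.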